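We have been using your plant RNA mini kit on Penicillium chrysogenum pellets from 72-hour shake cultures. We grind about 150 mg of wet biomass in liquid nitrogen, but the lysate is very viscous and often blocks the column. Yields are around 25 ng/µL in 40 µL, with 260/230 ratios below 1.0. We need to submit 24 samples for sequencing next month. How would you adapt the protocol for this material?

The column is most likely overloaded with biomass and polysaccharide, so start by cutting the input to 50 mg.

- Filter, rinse briefly, blot and freeze the pellets immediately, then grind finely.
- Use the maximum recommended lysis volume, with reducing agent. Spin for 5 minutes at full speed and take only clear supernatant, scaling the ethanol to match.
- Add an extra final wash and a dry spin, since guanidine carryover also lowers 260/230.
- Include DNase treatment, elute in 30 µL and reapply the eluate.

If it still clogs, extract with CTAB and chloroform before the column. Trial two spare samples before committing all 24, aiming for 260/230 above 1.8 and RIN above 7. Your current 1 µg is usually enough for sequencing, so prioritise purity.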